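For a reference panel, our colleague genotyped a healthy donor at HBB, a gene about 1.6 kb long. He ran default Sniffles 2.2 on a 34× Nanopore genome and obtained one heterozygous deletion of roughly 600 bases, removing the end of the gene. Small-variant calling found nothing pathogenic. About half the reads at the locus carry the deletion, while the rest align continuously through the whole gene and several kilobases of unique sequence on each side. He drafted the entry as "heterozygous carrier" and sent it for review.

A hasty carrier report can mislabel someone whose second allele has a much larger, uncalled deletion. That happens because Sniffles 2.2 applies a depth filter to events over 50 kb. A heterozygous loss should have about half the depth of its flanks, and uneven coverage can lift it past the ceiling of about 0.66. The concern arises when the only evidence for a normal second allele is the absence of a call, as often happens in genes far longer than a read.

Here the second allele has been read from end to end. About half the molecules contain the complete gene joined to its normal surroundings, and a chromosome that had lost the locus could not supply them. A duplication breakpoint or other rearrangement interrupting that copy would also break those alignments. His ordinary reading is right, and the review can follow the usual steps.

1. Confirm the sample identifier and reference build, and check that the call passes the standard quality filters.
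2. View the deletion reads, making sure that they map confidently and agree on the junction.
3. Take the breakpoints from those reads and annotate the lost sequence against the reference transcript.
4. Record how many reads support the deletion and how many span the intact gene.
5. Note that small-variant calling found no pathogenic change, and record the software versions.
6. Approve the entry as a heterozygous deletion carrier, with whatever confirmation the panel normally requires.

There is no reason to delay the entry for relaxed coverage filters, realignment or optical mapping. Those would help to resolve an allele whose structure was unknown, whereas both of this donor's alleles are directly visible. With only one pathogenic variant, there is also no pair to phase.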